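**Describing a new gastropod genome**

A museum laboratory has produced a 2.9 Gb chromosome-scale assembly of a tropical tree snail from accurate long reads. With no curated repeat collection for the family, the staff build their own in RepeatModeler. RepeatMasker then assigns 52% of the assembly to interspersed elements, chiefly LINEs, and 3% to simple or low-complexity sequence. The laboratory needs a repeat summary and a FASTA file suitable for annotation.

Adding these figures may greatly understate repeat content, because long satellite arrays often fall outside both the library and RepeatMasker's short-motif search. Hardmask the interspersed elements in a duplicate assembly and run Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`). Then calculate:

Repeat fraction = bases covered by either search ÷ assembly length.

Softmask all those bases in the original. The gain can rival the interspersed fraction, but it is poorly documented across species and must be measured each time. Cross-check the LINE share with HiTE and report both estimates, since classifications can diverge despite matching totals.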